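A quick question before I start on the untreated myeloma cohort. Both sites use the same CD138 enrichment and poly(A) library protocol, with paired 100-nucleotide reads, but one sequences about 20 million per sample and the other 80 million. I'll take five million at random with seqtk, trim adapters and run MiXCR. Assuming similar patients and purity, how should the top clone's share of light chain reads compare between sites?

The top clone's share is a ratio of its reads to all assigned light chain reads. A random subset preserves that ratio in expectation, so five million drawn from 20 million and five million drawn from 80 million are equivalent samples of comparable libraries. The original depth leaves no meaningful trace, and at equal retained depth the chance of detecting minor clones is also similar.

The main question is whether discarding 75% or about 94% of the reads leaves enough to assemble and count the dominant rearrangement. For an ordinary transcript that could matter, but plasma cells devote an exceptional fraction of their mRNA to immunoglobulin. As a rough estimate, if light chains make up 5–30% of the library, five million pairs contain 250,000 to 1.5 million light chain pairs. Even if only a tenth cover the CDR3 well enough for clonotype assignment, tens of thousands remain. The light chain junction is short enough to fit within a 100-nucleotide read, and overlapping reads should cover the rest of the variable region many times over.

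Coverage would have to fall to around a hundred informative reads for sampling error to move the share by several percentage points. With 25,000 reads and a true share of 95%, the standard error is only about 0.14 percentage points. Truncation or distortion from subsampling is therefore unlikely, except in a sample with very few plasma cells or unusually little light chain expression.

The share should be essentially the same at both sites, typically well above 90% in well-enriched samples, with variation reflecting the patients and residual normal plasma cells. The plan can proceed as written, using the same seqtk seed for both mate files, counting five million in the same units at each site, and applying identical trimming and MiXCR settings.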